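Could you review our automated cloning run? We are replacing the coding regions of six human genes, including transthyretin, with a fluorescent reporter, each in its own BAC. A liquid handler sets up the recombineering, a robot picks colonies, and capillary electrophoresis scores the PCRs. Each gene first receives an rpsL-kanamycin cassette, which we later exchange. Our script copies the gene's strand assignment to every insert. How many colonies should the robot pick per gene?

Change the script before setting a number. Each intermediate must propagate in E. coli, and its stability can depend on cassette orientation, although the cassette has its own promoter and is later removed. Extra picking cannot rescue a design that yields nothing stable.

At transthyretin, point the cassette against the gene, because that orientation is recoverable and the same direction fails. This evidence covers one locus, so build both orientations for the other five unless they have precedents.

Have the script take U, the 50 sense bases before the start codon, and D, the 50 after the stop. Reading the cassette from its promoter, the reversed design uses U plus the reverse complement of its last 24 bases, and the reverse complement of D plus its first 24. Swap the cassette-binding segments for the other design.

Start with one 96-well plate per design and score both junctions. Check positives by pulsed-field digest, retransform a streptomycin-resistant host, and keep clones whose digest and streptomycin sensitivity survive regrowth. Every final reporter must follow its gene's direction.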